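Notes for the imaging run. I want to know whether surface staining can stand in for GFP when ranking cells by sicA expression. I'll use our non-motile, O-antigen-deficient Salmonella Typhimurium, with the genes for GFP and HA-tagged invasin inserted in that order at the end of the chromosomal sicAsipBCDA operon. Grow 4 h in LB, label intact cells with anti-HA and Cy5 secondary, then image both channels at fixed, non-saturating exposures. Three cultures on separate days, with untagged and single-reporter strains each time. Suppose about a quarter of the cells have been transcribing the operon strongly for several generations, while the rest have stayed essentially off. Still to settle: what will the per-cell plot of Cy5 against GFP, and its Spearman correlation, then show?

Let's start at the transcript, which carries both reporters. Invasin comes second, so premature termination or RNA decay could reduce its yield. But a proportional loss only rescales Cy5 and leaves the ranks alone. To spoil agreement, the loss would have to vary enormously between cells or push strong expressers down to background, and neither is likely.

Next we follow the proteins. GFP matures in the cytoplasm, while invasin must cross the inner membrane, escape periplasmic proteases and insert into the outer membrane. Some gets left behind, but the exported protein stays anchored to its own cell, and without O-antigen the antibodies should reach it. Several generations of expression give both signals time to build up, so we expect scatter among bright cells but few outright mismatches.

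Finally, we turn intensities into ranks. Three quarters of our cells are off, so their order comes mostly from autofluorescence, nonspecific staining and camera noise. With perfectly separated groups and no correlation within either, Spearman's coefficient is 3p(1 − p), or 0.56 for p = 0.25. Perfect ordering of the bright quarter lifts that only to about 0.58, although shared background, such as a cell-size effect, could raise it further.

So we should see the reporters agree, with a large double-negative cloud, a double-positive cloud holding about a quarter of the cells, and a Spearman coefficient of roughly 0.5 to 0.6. That is about what excellent on/off agreement gives here, and it supports using staining to identify expressing cells. To judge finer ranking, we should calculate the correlation within the on population separately.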